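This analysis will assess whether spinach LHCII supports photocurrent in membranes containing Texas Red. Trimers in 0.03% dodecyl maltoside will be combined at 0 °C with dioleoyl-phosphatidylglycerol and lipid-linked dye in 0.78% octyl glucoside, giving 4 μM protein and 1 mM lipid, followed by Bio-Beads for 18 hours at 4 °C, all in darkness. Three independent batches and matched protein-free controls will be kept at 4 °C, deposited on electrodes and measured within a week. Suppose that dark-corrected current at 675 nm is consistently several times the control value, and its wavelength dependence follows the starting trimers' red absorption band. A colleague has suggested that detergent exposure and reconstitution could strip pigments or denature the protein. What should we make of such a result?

Current at 675 nm reports on something that absorbs red light and drives electron transfer. Texas Red absorbs almost nothing there, and your protein-free controls account for the dye, lipid and electrode. If the LHCII preparation contributed nothing, you would see control-level current without a red band.

Your colleague's concern is reasonable because released chlorophyll can also generate photocurrent and would be absent from those controls. To explain your result, though, damaged material would have to supply most of the current while mimicking the trimers' spectrum. Free or disordered chlorophyll a generally peaks several nanometres to the blue of native LHCII, and aggregated pigment tends to give a broadened band, so the spectral match argues against this, as far as your resolution allows.

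Extensive damage is also unlikely under these conditions. LHCII is fairly robust, the octyl glucoside is near its critical micelle concentration and is removed in the cold and dark, and phosphatidylglycerol helps stabilise trimers. Modest pigment loss would mainly alter the amplitude.

I would take the result as good evidence that LHCII supports photocurrent in these membranes. Absorption and fluorescence spectra of the vesicles would be an easy confirmation of integrity. Whether Texas Red passes energy to LHCII is a separate question that this measurement does not address.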